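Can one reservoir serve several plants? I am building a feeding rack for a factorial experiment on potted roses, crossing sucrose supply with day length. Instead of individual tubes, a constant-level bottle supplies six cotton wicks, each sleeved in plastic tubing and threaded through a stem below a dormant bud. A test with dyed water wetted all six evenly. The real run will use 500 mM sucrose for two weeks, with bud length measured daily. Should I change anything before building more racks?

**Best answer:** Replace the wicks. At 300 mM and above, sugar can crystallize along cotton even when it is protected from drying. A steady reservoir will not prevent that, and dyed water cannot reveal it. Each plant would get an unknown fraction of its dose, so sucrose could look ineffective.

Keep 500 mM (171 g/L), but make the rack hold a filled 1.5 mL tube beside the leaf at each target node. Remove all but the two leaflets nearest the stem, and immediately submerge the freshly cut tip of the rachis, the leaf's central stalk. Keep it covered with solution. After a week, trim off 0.5 cm to renew the absorbing surface and reimmerse it at once. Trim earlier if the tube loses no more weight than an evaporation blank.

Under each day length, include rachis-fed mannitol at matching osmolarity, plus wick-fed benzylaminopurine at 50–500 µM to show that buds can respond. Support for this route comes from one cultivar, and second-week delivery is unconfirmed, so weigh tubes throughout.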